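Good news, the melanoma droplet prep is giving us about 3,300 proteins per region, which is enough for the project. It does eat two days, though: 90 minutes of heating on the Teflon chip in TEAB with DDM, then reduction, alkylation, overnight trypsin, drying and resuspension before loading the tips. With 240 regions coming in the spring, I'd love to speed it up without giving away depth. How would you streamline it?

I'd shorten the digest and load the tips directly, which should bring the prep into one working day. Keep the 90 minutes of heating, since it drives extraction and, in fixed tissue, crosslink reversal.

1. Drop the drying and resuspension. Acidify to pH 2 to 3 with formic acid, dilute to about 20 µL and load onto conditioned C18 tips, adding a rinse of the well. TEAB washes through, but dilute any acetonitrile to below about 2%.
2. Digest for 3 hours at 37 °C with trypsin/Lys-C, starting at your current enzyme amount. Keep the chamber humid.
3. Combine reduction and alkylation, using 5 mM neutralized TCEP and 20 mM chloroacetamide for the last 10 minutes of heating. Cool before adding enzyme.

Before spring, compare the current method, direct loading alone and all three changes, using four matched regions each. I'd accept protein counts within about 5% of your current 3,300, with similar CVs and only slightly more missed cleavages. If the short digest loses depth, keep it overnight and stagger batches, since that costs little hands-on time.

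If these are FFPE regions in hanging drops, also try the fast version in 25 mM TEAB without DDM, which can cost identifications in that format. The effect varies between labs, so switch only if your counts hold or improve.

For the 240 regions, run batches of 24 to 48, with study groups balanced across them and a common reference sample in each. Book the instrument early, as 30 samples a day means eight days before QCs and blanks.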